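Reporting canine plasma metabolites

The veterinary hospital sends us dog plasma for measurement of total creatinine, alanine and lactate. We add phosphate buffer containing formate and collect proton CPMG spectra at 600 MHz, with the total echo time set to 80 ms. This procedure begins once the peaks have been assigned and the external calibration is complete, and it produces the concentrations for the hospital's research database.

The usual practice is to report calibrated peak areas, which misses signal lost through protein binding. Fast exchange broadens peaks in step with that loss, so use their widths to restore it.

1. Obtain visible concentrations from the external calibration, including dilution, as the starting values.

2. Fit full widths at half maximum, in Hz, for formate and one resolved line per metabolite. Do this for every dog, because binding varies.

3. Measure those lines in well-shimmed protein-free standards, matching buffer, temperature and apodization so that the widths are comparable.

4. Subtract each standard width from its sample width. Then subtract formate's difference from each metabolite's difference, because nonbinding formate tracks shimming.

5. Multiply the visible concentration by (0.567 × remaining broadening + 0.9984). Thus 0.60 Hz turns 90 µM into about 120 µM. Apply no additional T₂ factor, since that loss is covered.

6. Verify a few samples by methanol extraction, because these coefficients come from one instrument and may not transfer exactly to dogs. Label the results as linewidth-corrected estimates of totals.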